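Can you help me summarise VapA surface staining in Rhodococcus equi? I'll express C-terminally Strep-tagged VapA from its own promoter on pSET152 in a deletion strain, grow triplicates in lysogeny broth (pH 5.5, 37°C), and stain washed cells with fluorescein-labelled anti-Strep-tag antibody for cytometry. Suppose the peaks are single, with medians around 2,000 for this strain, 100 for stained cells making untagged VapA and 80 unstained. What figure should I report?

The useful comparison is between stained tagged cells and stained untagged cells, provided that preparation preserves both surface VapA and the label's fluorescence.

The acidic broth induces the vapA promoter at 37°C, but acid also quenches fluorescein. Reading cells at pH 5.5 could reduce the signal several-fold. Here, however, the cells are washed before meeting the antibody, and the label sits outside them in the staining buffer. With ordinary PBS near pH 7.4, acid carry-over should be negligible.

Washing could also remove VapA, which associates with the lipid-rich envelope. Detergent or solvent could extract it or expose internal protein, but neither is specified, and plain buffer is unlikely to do much of either. A single bright peak is consistent with good retention and argues against a damaged minority supplying the signal.

The antibody or its dye could stick to the waxy envelope, but the untagged control measures that directly. Staining adds only 20 units above autofluorescence, about 1% of the tag-dependent signal. Biotin from the broth and biotinylated bacterial proteins could matter with a streptavidin-type reagent, but an anti-tag antibody recognises the peptide and has no biotin-binding pocket.

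Report about 20-fold higher median fluorescence than the stained untagged control (2,000 versus 100), equivalent to a background-subtracted median of about 1,900 arbitrary units. Calculate this for each culture, give the mean and spread, and show the unstained value of 80 with overlaid histograms. Subtracting 80 from both before dividing would give 96-fold, an unstable figure resting on a tiny denominator. The single peak supports a population-wide display of accessible tagged VapA, so the median shift is a better summary than percentage positive.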